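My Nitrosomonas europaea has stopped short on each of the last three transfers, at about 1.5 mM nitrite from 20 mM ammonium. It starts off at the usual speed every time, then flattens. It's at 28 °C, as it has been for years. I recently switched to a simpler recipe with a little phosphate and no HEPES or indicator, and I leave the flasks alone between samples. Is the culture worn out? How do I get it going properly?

Your culture is almost certainly acidifying its medium, and is unlikely to be worn out. Ammonia oxidation releases two protons per nitrite, so 1.5 mM nitrite means about 3 mM acid, enough to overwhelm a little phosphate. As the pH falls towards 6.5, free ammonia, the actual substrate, becomes scarce. The normal start after each transfer shows that the cells are healthy.

Measure the pH of a stalled flask, then bring it back to about 7.8 with sterile 5% sodium carbonate, added dropwise with swirling. Nitrite should start rising again within a day or two, or somewhat later if the flask has been stalled for long.

For the next transfer, the easiest fix is your old recipe. Otherwise, add about 50 mM HEPES at pH 7.8 to 8.0 and restore the phenol red at around 1 mg per litre. Oxidising all 20 mM ammonium produces 40 mM acid, so even this will need some carbonate whenever the pink turns yellowish. You can skip HEPES if you adjust daily, and the carbonate also supplies carbon. If you'd rather leave the flasks alone, keep the HEPES and drop the ammonium to 5 to 10 mM.

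Use a 5 to 10% inoculum, keep the flasks dark at 28 °C and about a fifth full with gentle shaking, and transfer before the ammonium runs out. Sterilise the carbonate separately to limit precipitation.

If the stalled flask turns out to be above pH 7.3, check whether the simpler recipe also lost its carbonate, iron or copper, and run the old and new media side by side from the same inoculum. Keep one line in the old medium until the new one has worked for three transfers.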